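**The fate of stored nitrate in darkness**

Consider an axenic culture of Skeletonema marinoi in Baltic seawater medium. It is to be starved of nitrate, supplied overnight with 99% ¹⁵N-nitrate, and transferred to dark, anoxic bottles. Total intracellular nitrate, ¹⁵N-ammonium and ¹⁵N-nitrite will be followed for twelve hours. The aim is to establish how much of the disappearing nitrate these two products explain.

Comparing labeled products directly with nitrate loss understates conversion whenever the store contains unlabeled nitrate. In this diatom, starvation and reloading can leave the store only about half labeled. Products inherit roughly that proportion, so even complete conversion can look like 50% recovery. The budget must therefore use the enrichment inside the cells.

After loading, wash the cells with nitrate-free NaCl solution of matching salinity. Centrifuge three time-zero samples and freeze the pellets at -20°C. Determine total nitrate with a NOx analyzer and ¹⁵N-nitrate with the cadmium/sulfamic acid assay. Then calculate:

f = stored ¹⁵N-nitrate / total stored nitrate

Product formed from the store = ¹⁵N in product / f

The calculation assumes constant f, which is supported by showing that the cells do not refill their store during incubation. In dark, anoxic cultures, budgets treated this way come close to closure.

For the twelve-hour experiment, follow triplicate bottles, divide both labeled ammonium and labeled nitrite by that loading's f, and report their sum as a percentage of the total stored nitrate lost.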